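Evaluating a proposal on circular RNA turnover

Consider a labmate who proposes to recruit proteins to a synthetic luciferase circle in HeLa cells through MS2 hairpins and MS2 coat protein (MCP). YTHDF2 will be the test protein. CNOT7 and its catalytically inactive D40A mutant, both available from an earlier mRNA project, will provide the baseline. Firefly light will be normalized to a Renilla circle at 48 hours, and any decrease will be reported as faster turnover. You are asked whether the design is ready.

The customary approach assigns roles by known substrate, making a deadenylase seem a safe baseline for a tailless RNA, but this puts a strong repressor in the denominator. Tethered CNOT7 lowers luciferase output from synthetic circles by over 90% in cultured human cells, as does the decapping factor DCP1A. The D40A mutant represses too, so at least part of CNOT7's effect is independent of its own catalysis. Against either proposed baseline, a real YTHDF2 effect could vanish or look like activation.

A sound design uses Flag-MCP as the baseline and treats CNOT7, DCP1A and YTHDF2 as candidates. Each is tested on circles with and without hairpins. Remaining output equals the firefly/Renilla ratio divided by the corresponding Flag-MCP mean. A drop in raw hairpin-free signal calls for less effector and a toxicity check.

Less light does not by itself show turnover, so a claim of degradation requires a fall in circle levels by junction-spanning RT-qPCR. Ask your labmate to change the baseline, add that assay, and pursue the strongest hairpin-dependent repressor.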